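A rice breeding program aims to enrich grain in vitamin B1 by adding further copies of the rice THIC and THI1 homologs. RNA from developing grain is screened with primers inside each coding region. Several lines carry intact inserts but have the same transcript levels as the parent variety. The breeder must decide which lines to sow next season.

Culling on these readings could discard productive lines, because reduced native expression can conceal an active transgene. In Arabidopsis seedlings, both totals can stay normal while free thiamin rises over tenfold, apparently through repression of both native genes, including the riboswitch-free THI1. Rice grain may behave differently, so test it. Assay a transcribed region unique to each construct, confirming that the parent is negative. Measure grain thiamin and its monophosphate and pyrophosphate individually by LC–MS/MS. Select on transgene expression and vitamin content, reporting free thiamin and total B1 separately.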